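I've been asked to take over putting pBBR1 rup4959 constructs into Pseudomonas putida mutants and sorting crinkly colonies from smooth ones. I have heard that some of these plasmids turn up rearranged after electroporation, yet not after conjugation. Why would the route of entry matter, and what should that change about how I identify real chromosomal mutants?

I can't give a mechanism, because none has been established. Electroporation might generate the changes. It might instead favour defective molecules already in the prep, or variants that appear during outgrowth. The effect is reported in KT2440 with both gentamicin and kanamycin markers, so swapping those offers no escape.

I also can't assume that rearranged means smooth. What I do know is that one disabling codon change removes crinkling, which is reason enough to check.

If I wanted electroporation, I would first send one verified stock into the wild type by both routes, streak about 50 clones from each, and digest plasmid from smooth ones and a few crinkly ones beside the input. I would accept it only if every electroporated clone were crinkly and the digests normal. Altered plasmids after mating too would send me back to the stock.

Triparental mating spares me that comparison, so I'll start there. For each smooth candidate I'll sequence the plasmid, cure without selection, confirm loss by extraction, and remate. I'll score at least 50 exconjugants on selective LB after 48 hours at 30°C, then complement the mutants that stay smooth with intact plasmid.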